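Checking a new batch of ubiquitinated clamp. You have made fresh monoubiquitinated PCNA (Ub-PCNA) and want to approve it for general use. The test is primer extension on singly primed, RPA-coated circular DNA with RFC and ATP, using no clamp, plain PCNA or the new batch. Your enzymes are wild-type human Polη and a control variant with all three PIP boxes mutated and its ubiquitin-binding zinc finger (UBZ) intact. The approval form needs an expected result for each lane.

The control enzyme has no PIP box left, and RFC will be loading clamps at its primer ends. Expect it to extend less with either clamp than with none. The loaded ring apparently obstructs the primer end, and the UBZ needs at least one PIP box to give stimulation. Writing "no change" or "partial rescue" on the form would condemn good Ub-PCNA as inhibitory.

1. Choose an exposure at which the no-clamp lanes are strong but unsaturated.
2. Measure the fraction of primers extended past a fixed length. Divide each clamp value by the same enzyme's no-clamp value.
3. For wild type, require a ratio above one with PCNA and a higher ratio with Ub-PCNA. This is your evidence that the ubiquitin works.
4. For the control variant, expect both ratios below one. Equal lanes call for a check of clamp loading and saturation.
5. If you suspect an inhibitory contaminant, omit RFC. Inhibition caused by loading should disappear.

Support for this pattern is limited and qualitative, so set numerical limits from replicates with a trusted batch.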